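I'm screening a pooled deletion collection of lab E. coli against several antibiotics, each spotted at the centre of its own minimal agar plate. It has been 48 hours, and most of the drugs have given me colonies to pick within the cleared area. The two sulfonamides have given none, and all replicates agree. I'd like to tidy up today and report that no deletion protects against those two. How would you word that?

Put the sulfonamide plates back in the incubator until day seven, along with parent-only controls. If you lack those, start a matched set now. Mutants resistant to this class often remain partly inhibited, so they can surface days after the hits for your other drugs. Replicates all read too early will agree and still be wrong. For today, write "inconclusive at 48 hours". Nobody has pinned down the shortest adequate wait, so watch for the library's advantage over the controls to level off. If nothing appears, write "no resistance detected after seven days under these conditions".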